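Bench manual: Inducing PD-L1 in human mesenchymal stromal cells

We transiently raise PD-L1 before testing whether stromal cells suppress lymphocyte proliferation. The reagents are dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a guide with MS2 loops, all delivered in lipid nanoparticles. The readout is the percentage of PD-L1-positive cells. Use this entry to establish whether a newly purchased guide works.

1. Start near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide). Equal masses can mislead because excess MPH can activate promoters without targeting.
2. Titrate separately packaged MPH from 100 to 0.1 ng per 100,000 cells, plus zero, keeping dCas9-VP64 at 80 ng and guide at 100 ng. The starting ratio is provisional for these cells.
3. Include a scrambled MS2-loop guide throughout to measure background.
4. Use the least MPH that nearly maximises targeting minus scrambled percent positive, with scrambled near untreated. Only that difference is evidence for your guide.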